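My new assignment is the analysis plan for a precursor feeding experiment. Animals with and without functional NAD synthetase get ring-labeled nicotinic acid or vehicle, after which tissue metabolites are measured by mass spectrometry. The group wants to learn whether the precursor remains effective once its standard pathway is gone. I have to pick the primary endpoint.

I should make the endpoint Δtotal = mean(dosed) − mean(vehicle), using absolute NAD+ per tissue mass, summed across isotopologues, with a confidence interval for each genotype. Enrichment could read zero despite real synthesis, since BST1 can put unlabeled nicotinamide in place of the tracer's ring on nicotinic acid riboside.

For mechanism, I'll compute ΔM+0 likewise. If it roughly equals a positive Δtotal, I'll look for increased labeled nicotinic acid riboside and unlabeled nicotinamide riboside. Without those, reduced breakdown remains plausible. This bypass has only been lightly tested, so each tissue needs its own check.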